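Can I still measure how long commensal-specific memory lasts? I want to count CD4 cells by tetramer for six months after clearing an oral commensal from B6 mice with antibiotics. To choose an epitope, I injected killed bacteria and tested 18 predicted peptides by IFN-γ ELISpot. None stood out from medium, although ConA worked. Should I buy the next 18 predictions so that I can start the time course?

Best answer: Retest the peptides you own first. Your time course needs a working tetramer, and that screen may have hidden one. Whole bacteria probably divide the response among many epitopes, leaving each population too sparse to detect.

Expand the cells by injecting pools of nine peptides subcutaneously (100 µg each, with 25 µg LPS in incomplete Freund's adjuvant). On day 12, run the CD4 ELISpot with irradiated naive splenocytes, offering whole killed bacteria in some wells and subpools of three peptides in others. The bacterial wells tell you whether the epitope is naturally processed. After subtracting medium counts, require both responses to beat those of adjuvant-only mice. Resolve promising subpools in new animals.

Order two tetramers if possible. Evidence for this screen is narrow, so validate them before committing six months. Colonize orally, enrich binders magnetically from cervical nodes, and look for more CD44-high CD4 binders than in sham mice, with minimal CD8 staining. Otherwise, you could mistake cells that were never primed for memory that faded.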